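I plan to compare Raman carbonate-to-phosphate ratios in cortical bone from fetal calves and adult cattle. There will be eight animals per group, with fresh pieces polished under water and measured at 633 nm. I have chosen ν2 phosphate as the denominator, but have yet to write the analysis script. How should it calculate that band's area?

You need an area for one constituent, in groups that contain different proportions of another. Wherever two constituents overlap in a spectrum, an integral collects both, and a difference in the unwanted one can masquerade as your result. NMR of fecal extracts suffers from this: a variable broad background, probably macromolecular, gets added to metabolite peaks and can create false group differences.

Your extra signal comes from the organic matrix. It enlarges the denominator most where mineral is scarcest, so the fetal bone would probably look more carbonate-poor than it is.

Specifically, the matrix has a shoulder near 393 cm⁻¹, extending over about 380–410 cm⁻¹. Your script must neither count it as phosphate nor pin a baseline to it. Have it fit 375–500 cm⁻¹ in the fluorescence-corrected mean spectrum with four phosphate Gaussians plus an organic one near 392 cm⁻¹. Then fit each spectrum with centres and widths held near those values. Sum only the phosphate areas, each being 1.0645 × height × full width at half maximum.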